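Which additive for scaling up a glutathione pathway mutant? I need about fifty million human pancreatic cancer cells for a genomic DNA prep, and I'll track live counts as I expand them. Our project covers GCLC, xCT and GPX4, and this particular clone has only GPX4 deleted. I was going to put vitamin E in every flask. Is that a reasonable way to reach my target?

Yes, keep vitamin E in every flask. GPX4 knockouts die by ferroptosis, and vitamin E protects them.

It falls short in GCLC-null pancreatic cancer cells, which die by a partly caspase-dependent route and by default get fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Results for those cells differ between labs, so people growing them check for vitamin E rescue. Your clone retains GCLC and makes its own glutathione, so that issue doesn't arise. Expand it with vitamin E as planned and harvest at fifty million.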